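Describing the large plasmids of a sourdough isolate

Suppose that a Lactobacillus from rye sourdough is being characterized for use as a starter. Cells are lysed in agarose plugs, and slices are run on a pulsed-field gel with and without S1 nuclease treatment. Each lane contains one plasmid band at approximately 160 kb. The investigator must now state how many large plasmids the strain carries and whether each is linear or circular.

Report "at least one plasmid of approximately 160 kb, possibly linear; a co-migrating plasmid cannot be excluded" until you have validated an assembly. Linear plasmids enter the gel untreated, but large circles may remain in the well until S1 opens them. Two plasmids of similar size can therefore give just one band per lane. Proving that the enzyme works, or that the visible molecule is linear, leaves this possibility open.

1. Load the paired lanes equally. Extra brightness or width after S1 suggests overlap, but cannot give a count, because loading and copy number also affect intensity.
2. Sequence the genome. However deep the coverage, examine every contig that joins neither the chromosome nor a known plasmid, particularly those with replication genes.
3. For each possible circle, run PCR outward from the contig ends and sequence the junction.
4. Blot both lanes, including the wells, with a unique probe for each replicon, checked for cross-hybridization. This is the step that separates overlapping plasmids. A retained circle gives signal in the untreated well and in the S1 band, while a linear plasmid gives signal in both bands. Do not rely on a replication gene borrowed from another plasmid, which can miss a divergent replicon.
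5. Test every topology directly. Laboratories differ on whether untreated circles stay in the well, and some circles band in both lanes. Choose from the assembly an enzyme that cuts once, well away from any putative ends. A 160 kb circle gives one 160 kb fragment. A linear molecule cut 60 kb from an end gives 60 and 100 kb fragments, of which one probe may detect only one. An enzyme that cuts the chromosome but spares a retained circle should leave that circle's signal in the well.
6. Match every replicon to the gel. Linear plasmids can assemble short, possibly through loss of terminal repeats, so unequal contig lengths do not rule out overlap.

If the untreated lane has no plasmid band, this particular ambiguity disappears, although two similarly sized circles can still coincide after S1.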